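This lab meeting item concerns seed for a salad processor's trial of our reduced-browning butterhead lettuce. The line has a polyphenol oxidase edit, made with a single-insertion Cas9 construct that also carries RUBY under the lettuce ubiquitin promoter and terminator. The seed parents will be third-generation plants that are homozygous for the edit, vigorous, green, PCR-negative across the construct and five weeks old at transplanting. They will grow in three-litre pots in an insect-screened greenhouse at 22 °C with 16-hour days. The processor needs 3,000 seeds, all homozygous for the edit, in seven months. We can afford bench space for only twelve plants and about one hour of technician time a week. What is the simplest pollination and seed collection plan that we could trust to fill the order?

Lettuce normally pollinates itself as the style grows through the anther tube, and a selfed homozygote passes the edit to every seed. The order requires 3,000 ÷ 12 = 250 seeds per plant, while a healthy potted plant commonly yields a thousand or more.

Green leaves alone could conceal a silenced RUBY construct with Cas9 still present, but the negative PCR across the construct answers that concern. Foreign pollen could produce heterozygous seed, but lettuce outcrosses rarely, and the screens exclude the insects that would carry it. The edit might conceivably impair fertility, yet the line has already reached a third generation through seed, the parents are vigorous, and the required yield is modest.

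Timing and seed quality are the remaining concerns. Sixteen-hour days promote bolting, and 22 °C is below the temperatures that usually spoil seed set. Flowering should come roughly two to four months after transplanting, with each flower head ripening two to three weeks after opening. That fits within seven months, even counting the five weeks in the nursery.

Ordinary unassisted selfing is therefore the right plan, with no hand pollination or isolation bags. Grow all twelve plants with routine watering and feeding, and stake the stalks as they rise. Once the white pappus appears, use the weekly hour to shake ripe heads into a labelled paper bag for each plant. After three or four collections, air-dry, clean and count the seed. This is very likely to supply well over 3,000 homozygous seeds on time.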